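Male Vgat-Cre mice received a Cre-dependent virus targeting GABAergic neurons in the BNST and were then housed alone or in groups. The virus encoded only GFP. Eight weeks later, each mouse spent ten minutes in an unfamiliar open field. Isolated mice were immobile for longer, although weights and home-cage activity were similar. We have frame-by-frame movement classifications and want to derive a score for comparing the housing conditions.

Use the ordinary immobile fraction. At frame rate f, each frame represents 1/f seconds, so n immobile frames out of N give (n/f)/(N/f) = n/N. Calculate this for each mouse and compare housing conditions, accounting for shared cages.

Had the BNST inhibitory neurons been chronically destroyed, n could include seizures and postictal suppression, and separating those would require video-EEG during the test. This virus only labels the cells with GFP, leaving their inhibition in place. Interpret the score as usual, alongside center time and distance traveled.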